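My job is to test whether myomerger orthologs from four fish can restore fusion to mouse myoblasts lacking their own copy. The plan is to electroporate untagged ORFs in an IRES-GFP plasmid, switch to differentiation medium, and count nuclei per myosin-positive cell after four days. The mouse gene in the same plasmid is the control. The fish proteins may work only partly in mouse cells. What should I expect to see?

Partial function is what I need to think about. I'd be looking for a small effect from a construct that has a second job, and has been vetted only with the fully active protein. A format can be good enough for a large effect and still lose a small one, with no outward sign of trouble.

I know this can happen when small fusogens are transfected into ordinary cell lines. Weak ones may fuse cells when expressed alone, but show nothing when IRES-GFP follows the ORF, even with visible fluorescence. There's no established explanation, so I can't assume that it carries over to myoblast rescue, or that it doesn't.

My expectation is therefore myotubes with the mouse gene, and anything from rescue to nothing with the fish genes. The uncertain outcome is green, myosin-positive cells that stay mononucleate. I'd be tempted to say that the ortholog can't work in mouse cells, when the cassette might be hiding a modest rescue.

I'll build all five ORFs untagged and monocistronic in one backbone, and use those to decide which are active. Parallel electroporations with a GFP plasmid will monitor delivery, and empty vector will set the baseline. Scoring both formats on day four should settle my suspicion: reproducible rescue only without the cassette would mean a functional protein whose detection depends on the construct. No IRES negative gets a tag added until I've retested its ORF alone.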